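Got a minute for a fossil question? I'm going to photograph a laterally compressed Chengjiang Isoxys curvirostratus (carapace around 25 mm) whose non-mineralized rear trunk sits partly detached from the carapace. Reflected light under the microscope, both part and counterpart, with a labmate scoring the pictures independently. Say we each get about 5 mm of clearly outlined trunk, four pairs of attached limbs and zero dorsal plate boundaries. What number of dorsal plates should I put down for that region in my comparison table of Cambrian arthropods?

The main thing to weigh is whether decay erased plates that were once there, especially as the trunk is partly detached. For that to explain your result, it would have to remove every boundary while sparing a clear outline and four attached limb pairs. Stiffened plates generally outlast limb attachments and soft body margins, so that is unlikely. Detachment may reflect some decay, but it also gives you a view unobscured by the carapace.

Compression or an unlucky split could also hide faint joints. However, four limb pairs across 5 mm imply roughly three or four boundaries at around millimetre spacing if each segment carried a plate. Those should be easy to resolve as lines, overlaps or steps in the dorsal margin on either part or counterpart. A single fused shield would also lack boundaries, but you would need a rim or distinct cuticle to support one.

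Put down zero dorsal plates for that region, with a note such as "no tergites discernible along about 5 mm of posterior trunk bearing four limb pairs." The limbs show serial organisation, but they do not imply four plates. Keep the entry restricted to the stretch you can see.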